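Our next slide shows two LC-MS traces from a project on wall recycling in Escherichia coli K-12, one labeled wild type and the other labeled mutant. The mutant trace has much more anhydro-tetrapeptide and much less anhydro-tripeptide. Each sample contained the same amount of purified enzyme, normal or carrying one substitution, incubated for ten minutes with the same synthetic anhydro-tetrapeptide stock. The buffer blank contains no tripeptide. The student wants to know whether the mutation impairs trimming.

Anhydromuropeptides extracted from cells carry the composition of the wall that released them. That is why, when you compare strains, a shift toward tetrapeptide can mean loss of either a periplasmic L,D-transpeptidase or a cytoplasmic L,D-carboxypeptidase. You would then need to measure UDP-MurNAc-tetrapeptide, examine the sacculi and repeat the comparison with import blocked.

But look at where today's substrate came from. Both tubes received the same synthetic compound, and neither contains a wall. Tripeptide has to be made during the incubation, and the blank tells us that making it requires the enzyme preparation. We can therefore read these peaks directly as substrate and product. Yes, the mutation impairs L,D-carboxypeptidase activity under these conditions, and we need no additional strains to say so.

To put a number on it, proceed as with any enzyme. Convert the tripeptide peak area to an amount using a standard curve, make sure you are within the linear part of the reaction, and divide by time and enzyme amount. Then express the mutant's rate as a fraction of the wild-type rate.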